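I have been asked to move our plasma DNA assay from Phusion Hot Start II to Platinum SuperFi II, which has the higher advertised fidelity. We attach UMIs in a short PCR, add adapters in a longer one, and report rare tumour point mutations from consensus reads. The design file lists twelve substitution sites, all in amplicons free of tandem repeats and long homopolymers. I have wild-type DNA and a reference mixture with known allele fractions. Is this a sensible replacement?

My first question is which kind of copying error could imitate a result. If we were calling microsatellite lengths, it would be slippage, and the fidelity rating would not settle anything. SuperFi II can give roughly twice Phusion's stutter when used for barcoding, although both proofread and have a DNA-binding domain. Consensus would leave that ratio standing, so I would have to measure stutter before switching.

Our design file rules that concern out. These amplicons contain no repeat tracts, and a ranking based on stutter does not carry over to them. The polymerase errors that could fool us are substitutions, so fidelity is the right basis for choosing.

I will go ahead with SuperFi II in its own buffer and do our ordinary reagent verification. The wild-type DNA will give the background at each site, calculated as non-reference consensus families divided by all families there. The reference mixture will show whether we recover the expected fractions with enough coverage. If both meet our existing criteria, I will update the protocol.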